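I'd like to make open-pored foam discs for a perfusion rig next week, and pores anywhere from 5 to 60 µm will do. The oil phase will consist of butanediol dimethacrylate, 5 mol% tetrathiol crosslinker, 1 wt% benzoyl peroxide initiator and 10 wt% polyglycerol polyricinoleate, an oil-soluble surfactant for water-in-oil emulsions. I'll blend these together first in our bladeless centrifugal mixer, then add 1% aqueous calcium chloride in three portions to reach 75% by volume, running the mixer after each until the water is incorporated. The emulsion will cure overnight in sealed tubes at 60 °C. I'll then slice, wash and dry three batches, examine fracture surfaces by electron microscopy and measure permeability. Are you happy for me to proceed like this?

The first thing to settle is whether the films between droplets will open, since a foam can have the right pore size and still pass no liquid. At 75% water you are only just above close packing for equal spheres, so crowding alone does not guarantee windows. However, from what I know of these methacrylate emulsions, the place where polymerization starts matters a good deal. Initiation from the water tends to set a closed skin around each droplet, whereas initiation in the oil favors films that tear as the polymer shrinks. Benzoyl peroxide is oil-soluble, and your generous surfactant loading should help the films thin without collapsing.

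Next I would consider what the thiol brings besides crosslinking. It transfers chains and can delay gelation, giving droplets longer to merge at 60 °C. But at 5 mol% the network remains mostly dimethacrylate, polyglycerol polyricinoleate is a strong stabilizer, and the salt suppresses water migration between droplets. Some coarsening would also fit comfortably within your twelvefold size range.

The opposite risk is early setting, because thiol, peroxide and methacrylate share a cup that warms during mixing. That would worry me with a thiol-rich stock kept for days, or with an amine accelerator present. You have a modest thiol fraction, no amine, and mixing that stops once the water is taken up. Any gelation would also be obvious in the cup, so it could hardly mislead you.

Could the finished discs differ from the surfaces you image? Polymer cured against a tube can form a skin, but slicing exposes the interior on both flow faces and leaves that skin at the rim. Drying can collapse a soft foam, but this short dimethacrylate should give a rigid one. Your permeability measurements will then show directly whether the visible windows connect across a disc, and three batches will show whether that is repeatable.

I am fairly confident you will get open pores within your range, so yes, proceed as written.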